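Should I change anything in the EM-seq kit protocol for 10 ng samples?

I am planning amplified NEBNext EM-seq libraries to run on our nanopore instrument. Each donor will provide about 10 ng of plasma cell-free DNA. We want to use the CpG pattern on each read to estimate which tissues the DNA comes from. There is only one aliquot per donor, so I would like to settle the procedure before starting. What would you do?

Follow the standard conversion protocol. There is a case for changing it when DNA is both scarce and several kilobases long. For that material, denaturing in about 67% formamide at 80 °C produces more library than the normal 20% at 85 °C.

Your DNA comes from plasma, however, and most of it is in pieces of around 170 bp. Running it on a nanopore instrument does not make it long, and no denaturation condition can rebuild the original strands. The normal treatment works well on fragments of this size.

Here is the workflow.

1. Quantify each extract and leave it unsheared. Add the kit's unmethylated lambda and CpG-methylated pUC19 controls, fragmented to a comparable size.
2. Perform end repair and dA-tailing, ligate the EM-seq adapters and clean up with beads.
3. Run the TET2 oxidation and protection reaction, then stop it as the manual directs.
4. Clean up again and elute in 16 µL.
5. Add 4 µL of formamide, which makes 20%. Incubate at 85 °C for 10 minutes and move the tube straight to ice.
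6. Add the APOBEC reagents and incubate, using the volumes and time specified for your kit version.
7. Complete any cleanup your manual calls for, then amplify with the supplied uracil-tolerant polymerase at the cycle number recommended for your input.
8. Purify the product and check its size and concentration. Attach nanopore adapters, choosing washes and run settings that retain short fragments.
9. After sequencing, confirm that lambda cytosines are almost fully converted and pUC19 CpGs remain protected. Remove PCR duplicates before estimating tissue contributions.

A short-read sequencer is the natural choice for these inserts, so use one if you have access. On either instrument, go ahead with 20% formamide at 85 °C for all your donors.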